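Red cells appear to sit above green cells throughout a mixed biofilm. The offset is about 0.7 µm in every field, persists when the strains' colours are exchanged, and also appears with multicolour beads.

This is axial chromatic offset in the microscope. The colours in a multicolour bead occupy the same place, so their separation must be instrumental, and real layering would have reversed when you exchanged the labels.

Your existing stacks should be recoverable:

1. Image 0.2 to 0.5 µm multicolour beads with the same objective, immersion medium, coverslip and channel settings, using z steps of 0.1 to 0.2 µm.
2. Fit the axial intensity peak in each channel for about 20 beads and average the red minus green difference. Check x and y too.
3. Shift the red channel back by that amount, using interpolation for fractions of a slice. TransformJ Translate in Fiji or Chromagnon will do this. Keep the raw files and trim end slices that no longer contain both channels.
4. Test the correction on a separate bead stack, then repeat any segmentation, overlap and neighbour measurements, since 0.7 µm is nearly a bacterial cell's width.

To reduce the offset at source, check these in order:

1. The objective is the likeliest cause. Image the beads with another, ideally a plan apochromat, and use whichever gives the smaller shift.
2. Refractive index mismatch can add an error that grows with depth, which beads suspended in agarose will reveal. For live biofilms, use water immersion with a No. 1.5 coverslip and adjust the correction collar.
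3. If the shift persists across objectives, look for a stored channel z offset, and acquire both colours at each plane to exclude focus drive error between stacks. If it remains, ask the facility to check laser collimation and pinhole or camera alignment.

On your next run, include one strain carrying both colours, which gives you a calibration through the depth of a real biofilm. A small, stable residual shift is normal and fine to correct and report in the methods. Believe any remaining layering only if it follows the strain through the colour swap.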